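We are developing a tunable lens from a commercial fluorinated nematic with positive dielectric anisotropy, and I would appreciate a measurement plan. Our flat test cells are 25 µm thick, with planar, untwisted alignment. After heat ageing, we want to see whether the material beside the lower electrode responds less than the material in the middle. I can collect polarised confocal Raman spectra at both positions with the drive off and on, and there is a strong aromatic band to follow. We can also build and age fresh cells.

A quick comparison of off/on peak ratios could diagnose ageing damage where there is none, or conceal real damage. Driving the cell changes its refractive index, so the focus is displaced and distorted by different amounts at your two positions. Each raw ratio is the orientation response multiplied by a local optical factor.

Spend most of your effort on finding an internal reference. Rotate the laser polarisation on a fresh, uniformly aligned, untwisted cell, and select a band of the nematic that stays level while the aromatic band rises and falls. In 5CB that band is at 625 cm⁻¹, but experience is limited to that material and one cell design, so yours needs its own test. If none qualifies, state that raw ratios cannot demonstrate different reorientation.

Next, build the cells with a thin coverslip facing the objective, and choose a small pinhole, such as 25 µm, to keep the depths distinct. In a companion cell, mark the interface with about 1 mM [Fe(bipy)₃](BArF)₂ in a 0.5 µm PMMA alignment layer. At 532 nm, the depth maximum of its 1486 cm⁻¹ band locates the surface, and any intensity change with the drive warns of altered focus. Normalise only to the nematic band, which comes from the volume you are probing.

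Set the polarisation along the rubbing direction. At each position, acquire the aromatic intensity S and reference intensity N together, undriven and driven. Compute R = (S_off/N_off)/(S_on/N_on), propagate the noise including that of N, and report N_off/N_on as the optical factor.

Use undriven S/N to judge starting order, and confirm that driven spectra at 0° and 90° overlap, as expected for molecules standing along the beam.

Accept a depth difference only if it remains in R. Compare with an unaged cell before blaming heat, since ordinary anchoring also restrains molecules near a surface. Equal values still leave room for a stuck layer too thin to resolve.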